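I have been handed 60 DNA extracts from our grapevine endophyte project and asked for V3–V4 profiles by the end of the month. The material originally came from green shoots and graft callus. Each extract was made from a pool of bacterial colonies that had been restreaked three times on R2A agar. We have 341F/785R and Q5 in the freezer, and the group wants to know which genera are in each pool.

First I need to establish whether plant DNA reached these tubes. When it does, chloroplast can swamp the reads. I would then end the reverse primer on a chloroplast mismatch, with a phosphorothioate bond between the last two bases so Q5 could not edit it away. Results with that design vary between labs, so I would pilot it.

These extracts, though, came from repeatedly restreaked colonies. The vine tissue was left behind, and there is no chloroplast template to suppress. I will use ordinary 341F/785R with Q5, include a blank, and check the assignments as usual.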